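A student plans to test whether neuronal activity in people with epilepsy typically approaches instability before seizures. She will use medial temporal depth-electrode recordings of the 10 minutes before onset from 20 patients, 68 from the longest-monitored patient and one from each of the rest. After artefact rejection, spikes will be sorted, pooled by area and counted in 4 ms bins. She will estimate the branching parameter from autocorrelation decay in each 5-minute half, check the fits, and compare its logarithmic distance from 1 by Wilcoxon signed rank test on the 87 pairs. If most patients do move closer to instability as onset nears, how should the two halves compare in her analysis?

Let's write down who supplies the pairs: 68 of 87, or 78%, come from one person. The Wilcoxon test treats each as independent, yet those 68 share a brain, a seizure focus and electrodes. Our question concerns the typical patient, while the test mostly describes this one.

Could the other 19 still carry it? Suppose the dominant patient has no systematic change and the differences are similar in magnitude across patients. The average rank is 44, and the positive rank sum has a null standard deviation of about 236. If 15 of the 19 move towards instability, we shift that sum by roughly 11 × 22 = 242, only one standard deviation. Even all 19 give only about 1.8. A consistent drift in the dominant patient would easily overwhelm them.

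So we cannot count on the second half looking closer to 1, even if it is for most patients. The pooled comparison will largely follow the longest-monitored person: closer if that person approaches instability, probably no significant difference if they are flat, and farther away if they move the other way. She should reduce each patient to one difference in log distance, using the median for the 68 recordings, and test those 20 values. There we would expect a smaller distance in the final five minutes.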